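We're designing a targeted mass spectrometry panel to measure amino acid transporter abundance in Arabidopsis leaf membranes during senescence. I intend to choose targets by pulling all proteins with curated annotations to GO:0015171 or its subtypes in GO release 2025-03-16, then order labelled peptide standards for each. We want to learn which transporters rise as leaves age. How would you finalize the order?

Correct the target list before buying any standards. Your query will return AtGLR3.3, a channel that opens in response to glutamate and passes inorganic ions. It arrives because this release mistakenly connects GO:0004970 to amino acid transporter activity through is_a. Restricting the evidence codes leaves that connection intact, and you could end up presenting a channel's abundance as a transporter's.

Start with the terms. Write out everything beneath GO:0015171, then take away GO:0004970 and every term below it. Read the remaining definitions that supply proteins, discarding any branch that doesn't describe an amino acid moving across a membrane.

Next, look up proteins annotated directly to the surviving terms. Avoid exports with parent terms already filled in, which can let the channel back in. Anything with its own valid transport annotation keeps its place.

Finally, group the targets by family and domain and read the records of those you didn't expect. An unusual domain warrants a look, but is not enough for exclusion. Order peptides from that reviewed list.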